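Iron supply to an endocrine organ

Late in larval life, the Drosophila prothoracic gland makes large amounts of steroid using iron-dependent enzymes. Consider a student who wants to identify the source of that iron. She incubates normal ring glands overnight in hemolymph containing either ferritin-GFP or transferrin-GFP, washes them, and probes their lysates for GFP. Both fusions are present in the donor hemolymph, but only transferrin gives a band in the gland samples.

Reporting that ferritin supplies nothing would confuse label with cargo. Ferritin carries roughly a thousandfold less GFP per iron atom, and its tag might impede entry. Instead, culture AGBE-knockdown glands, which are iron-starved but traffic normally, with donor hemolymph for 24–48 hours. Delivery lowers their red fluorescence and Alas mRNA relative to medium alone. Ferritin is implicated, though only indirectly, if hemolymph from iron-fed larvae works even after verified transferrin-1 depletion, while free iron and hemolymph from iron-chelated larvae do not.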